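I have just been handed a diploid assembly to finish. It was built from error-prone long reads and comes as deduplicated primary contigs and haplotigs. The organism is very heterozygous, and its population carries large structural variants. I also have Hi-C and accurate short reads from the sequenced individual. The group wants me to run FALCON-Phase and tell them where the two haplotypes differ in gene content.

The sequence they care about is the sequence least likely to align. FALCON-Phase cuts haplotigs down to their aligned spans, so I could lose tens of megabases of haplotype-specific ends without any warning. Chaining won't help, since it stops at the outermost match.

My main job is therefore in the script that turns alignment coordinates into placements. I'll have it write zero as each placed haplotig's start and the full length as its end, while the alignment still locates it on the primary. Evidence for this edit is limited, so I'll compare minced and input totals both ways, tallying unplaced haplotigs separately. If the default loses little, I can skip it.

I need Merqury results before phasing and again on both phases pooled. Missing k-mers at half the homozygous depth should hardly increase. That shows retention, though it won't prove correct position or phase.

For differences, I'll align unzip-style haplotigs to the phased primaries, because pseudohaplotypes borrow primary sequence and hide hemizygosity. Any absent gene will need support from depth and breakpoint-spanning reads.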